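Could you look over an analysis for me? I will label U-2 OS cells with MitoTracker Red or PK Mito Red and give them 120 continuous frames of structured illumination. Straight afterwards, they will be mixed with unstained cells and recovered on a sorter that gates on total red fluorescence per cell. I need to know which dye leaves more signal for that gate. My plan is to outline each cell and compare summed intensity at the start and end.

Cell outlines can mislead when the aim is to find which dye keeps mitochondria visible longest. In these cells under continuous structured illumination, 0.5 μM MitoTracker Red turns up in the endoplasmic reticulum, and that fluorescence makes the useful mitochondrial signal look larger than it is. Your sorter, however, adds up light from the entire cell. Dye in the reticulum helps a cell pass the gate just as dye in mitochondria does, so your measurement matches your question.

1. Keep illumination and detection settings the same for both dyes, and avoid saturated pixels.
2. Draw around each complete cell, subtract background and sum the intensity.
3. Report final brightness as well as the fraction retained, since the gate responds to how bright a cell actually is.
4. Set the gate using unstained cells on the sorter, with a laser and filter suited to the dyes.

Go ahead with whole-cell intensity, and take the dye that leaves cells furthest above the unstained level.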